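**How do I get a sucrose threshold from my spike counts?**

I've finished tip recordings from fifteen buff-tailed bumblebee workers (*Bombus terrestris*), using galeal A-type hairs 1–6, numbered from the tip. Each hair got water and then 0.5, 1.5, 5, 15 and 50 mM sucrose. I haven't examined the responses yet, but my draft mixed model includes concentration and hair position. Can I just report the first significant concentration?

That number could be too high. Half your recordings come from hairs 4–6, which fire more to water than the first three do. Water firing fades as solute is added, and even lactose, which doesn't excite the sugar neuron, stops it above about 10 mM. If sucrose does the same, a hair can gain sugar spikes while losing water spikes, with little change in its total.

Your position term only shifts each position by a constant, so it can't fix this. Neither can subtracting blanks. Ignoring water risks a threshold that is too low, and sorting won't distinguish water spikes from those of the main sugar neuron.

**Use hairs 1–3 from every bee and set aside 4–6.** Here is the workflow:

1. Before opening the sucrose traces, compare water responses across all six positions and finalize your selection. The pattern isn't widely replicated, so this check matters. Run lactose dilutions on spare bees to track any leftover background.
2. Confirm that the retained hairs received demineralized water first and had at least three minutes between contacts.
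3. Take the window from 0.1 to 1.1 seconds after each contact artifact.
4. Go by intervals, because waveforms are unreliable. Single spikes and bursts spaced at 5–10 ms belong to the main neuron. A pair less than 2.5 ms apart includes another cell's spike, so remove that extra one.
5. Without averaging across hairs, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Make concentration a factor and let residual diagnostics guide the error family.
6. Compare each concentration against water with a multiplicity adjustment, such as Dunnett's. Give the lowest one that is significantly higher, plus the step below.

I can't say how far your threshold will move. Also, describe it as a property of these hairs, since the bee's behavioral limit may differ.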